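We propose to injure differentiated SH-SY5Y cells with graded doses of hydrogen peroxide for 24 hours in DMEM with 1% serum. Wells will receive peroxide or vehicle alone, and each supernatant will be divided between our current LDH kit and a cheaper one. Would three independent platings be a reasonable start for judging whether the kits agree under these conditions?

Review: Before counting replicates, I considered the reliance on one customary medium. Unlike candidates can be misranked by a setting that suits only some, and repetition preserves the error. In these cells, low-serum DMEM can conceal antioxidant protection that appears, without pretreatment, after a day in Neurobasal-A with antioxidant-free B27. N-acetylcysteine works in both and gives no warning.

That error requires a protectant whose effect could be missed, and this proposal contains none. However the medium influences injury, both kits receive the same released enzyme. Go ahead with three platings in DMEM and the ordinary blanks, and examine the paired differences across the dose range.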